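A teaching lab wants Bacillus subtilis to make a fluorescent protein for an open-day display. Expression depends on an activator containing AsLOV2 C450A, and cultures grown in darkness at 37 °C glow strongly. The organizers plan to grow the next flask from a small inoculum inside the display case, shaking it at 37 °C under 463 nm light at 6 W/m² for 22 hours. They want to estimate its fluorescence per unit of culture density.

**What dose will the flask receive?** Irradiance times duration gives 6 W/m² × 79,200 seconds, or about 475 kJ/m².

**Will the mutation keep it bright?** Probably not. Losing the adduct-forming cysteine guards against momentary light, yet roughly 350 kJ/m² delivered overnight can inactivate such hybrids. Expect a dim culture.

**What should the organizers do?** They should grow it in darkness and illuminate it only for viewing. Because this expectation comes from E. coli, they should rehearse with covered and uncovered flasks at equal temperature, comparing fluorescence divided by density.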